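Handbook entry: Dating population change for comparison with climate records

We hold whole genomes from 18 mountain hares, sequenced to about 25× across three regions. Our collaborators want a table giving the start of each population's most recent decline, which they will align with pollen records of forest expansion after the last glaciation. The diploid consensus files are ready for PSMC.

1. Fit each hare with `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, changing nothing else. A false peak would supply a false decline date. Splitting the first interval removes such peaks in some genomes but creates them in others, so the unsplit run is essential.

2. Overlay each hare's curves and keep the one with the least extreme single-interval spike, or the unsplit one if all are clean. Choose hare by hare, because one pattern for everyone can spoil good curves. Broad rises do not count against a run.

3. Check agreement in older history and within regions, then bootstrap the chosen fits. Smoothness alone does not prove accuracy.

4. Date only features that span several intervals and survive the comparison. Mark persistent spikes as unresolved, and confirm regional differences under a shared pattern.

5. Omit roughly the last thousand generations, where PSMC is unreliable, and cross-check young dates with SMC++.

6. Send the selection rule, patterns, alternative curves, mutation rate and generation time with the table. A mutation rate twice too high halves every date.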